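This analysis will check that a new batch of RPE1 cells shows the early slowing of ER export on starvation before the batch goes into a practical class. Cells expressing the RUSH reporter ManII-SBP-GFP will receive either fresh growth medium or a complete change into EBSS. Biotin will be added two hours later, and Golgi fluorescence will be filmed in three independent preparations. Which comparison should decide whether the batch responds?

We will compare time to half-maximal Golgi signal between fed and starved cells, treating each preparation as one replicate. This reporter gives a misleading picture of overall export after 24 hours in EBSS, when it remains delayed although other cargoes have recovered. Our measurement is at two hours, when it slows together with SLF-released ss-DsRed and endogenous ERGIC-53. It is therefore a suitable indicator of this established early response, and the check needs no further assay. We will accept the batch if starvation consistently delays arrival.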